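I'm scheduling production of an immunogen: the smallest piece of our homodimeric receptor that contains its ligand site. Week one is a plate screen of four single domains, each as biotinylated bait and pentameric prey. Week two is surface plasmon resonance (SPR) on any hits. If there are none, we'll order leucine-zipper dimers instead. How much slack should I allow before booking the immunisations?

Your calendar branches on whether pieces of a dimer show up in a single assay. Taking a protein apart can change how detectable its binding is while leaving the site itself in working order. Possibly the pieces lose a pairing that artificial clustering doesn't restore, or their complexes don't survive washing. Neither is established.

In your scheme, a falsely blank plate cancels the SPR and starts a round of cloning. You could spend weeks making a larger immunogen with the right one already in the freezer.

An isolated domain can fail as both bait and pentameric prey, yet bind by SPR about as tightly as the whole ectodomain. The evidence is too thin to say how often, so make week two unconditional and book it for all four domains. Capture about 150 response units of tag-only reference on a streptavidin chip, with molar equivalents of each domain and the intact ectodomain. Leave time that morning to gel-filter monomeric ligand, then inject it at 0.1 to 10 times the intact KD.

Allow roughly another week for independent preparations and for retesting negatives at higher density. Book the immunisations once a domain shows specific, saturable binding near the intact affinity, and hold the zipper order until every domain has been on the chip.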